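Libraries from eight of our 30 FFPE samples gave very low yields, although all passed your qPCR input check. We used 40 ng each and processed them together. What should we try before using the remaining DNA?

The likeliest cause is too little amplifiable DNA, since FFPE samples can pass a short amplicon check yet be too fragmented or damaged for library preparation. Compare the eight with the successes for QC Cq, block age and fragment size, and confirm that the 40 ng was measured by fluorometry. If they shared a strip or magnet position, suspect bead loss or pipetting instead.

Run the failed libraries on a Bioanalyzer or TapeStation. A small peak of the right size may be rescued with three or four more cycles, at the cost of more duplicates. Mostly adapter dimer suggests too little usable input.

Then retry one or two alongside a good sample, using FFPE repair, gentler fragmentation and 100 ng if available. If those fail, extract fresh sections.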